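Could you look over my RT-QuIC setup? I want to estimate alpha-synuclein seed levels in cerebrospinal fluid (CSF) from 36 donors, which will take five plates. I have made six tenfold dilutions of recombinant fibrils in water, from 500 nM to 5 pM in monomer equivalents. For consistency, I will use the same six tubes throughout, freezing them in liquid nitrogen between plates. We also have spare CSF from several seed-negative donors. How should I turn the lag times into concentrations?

Change the standards first. Fibrils diluted in water can seed markedly faster after one freeze and thaw, and faster again after five, especially at the dilute end. Your curve could therefore drift from plate to plate, making donors read progressively lower. Fibrils in CSF show no obvious change of this kind.

1. Freeze concentrated stock in single-use aliquots, and prepare a new series for each plate. Log freezing before and after dilution separately.

2. Spike an identical dose into each negative donor's CSF and into water. CSF can accelerate or inhibit seeding, depending on the laboratory, and donors can differ by hours. Use the slowest to guide run length, leaving extra time for weak seeds.

3. Make your working standards in seed-negative CSF. Include replicate wells and unseeded controls, which must stay flat.

4. Measure the handling effect yourself, because the evidence comes from a single laboratory and may not apply to your fibrils or to patient seeds. Give complete series in water and in CSF zero, one and five cycles, and run them side by side in three independent experiments. The seeds' own thioflavin T signal is no substitute, as it can drop while activity rises.

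5. With well identities hidden, score lag as the last reading before fluorescence leaves baseline.

6. Fit lag = a − b × log10(C) where the plot is straight. Within that range, calculate each unknown as C = 10^((a − lag)/b).

7. Express any handling bias as apparent/true = 10^(−Δt/b), where Δt is sample lag minus standard lag at equal concentration. Standards running early by b hours make samples read tenfold low. Compare slopes too, since one offset cannot fix a tilted curve.

8. Record red cell counts. Even invisible blood can add hours and lower an estimate.

Report the results as approximate recombinant fibril equivalents, alongside the donor spread from step 2.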